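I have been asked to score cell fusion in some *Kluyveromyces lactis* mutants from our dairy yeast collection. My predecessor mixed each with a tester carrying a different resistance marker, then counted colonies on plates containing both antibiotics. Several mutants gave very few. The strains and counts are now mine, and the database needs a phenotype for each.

I should watch for cytoplasmic mixing before entering "fusion defective." Colonies require growth after fusion, and cells whose nuclei stay apart may hold both markers without establishing one. I'll label the tester fluorescently and score about 100 mating pairs per cross for shared signal. Dividing that fraction by wild type's gives F, while normalizing double-resistant colony frequency likewise gives R. Low F earns the label, whereas low R with normal F suggests a later failure. I don't know how large such losses are in this yeast, so I'll follow individual zygotes too.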